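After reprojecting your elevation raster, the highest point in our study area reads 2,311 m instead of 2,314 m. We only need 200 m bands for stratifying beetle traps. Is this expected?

Yes, that is expected. Reprojection puts the elevations on a new grid, and interpolating between neighbouring cells tends to shave a little off the peaks. A 3 m drop is negligible for 200 m bands, and your highest point stays in the same band, so go ahead with the reprojected raster.

Make the bands from that continuous raster and use the same version throughout. Where you can, place traps at least 20 to 30 m of elevation inside the band limits, so that ordinary map and GPS errors are unlikely to put them in the wrong stratum. Record each trap's own elevation too, which lets you treat it as a continuous variable in the analysis.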